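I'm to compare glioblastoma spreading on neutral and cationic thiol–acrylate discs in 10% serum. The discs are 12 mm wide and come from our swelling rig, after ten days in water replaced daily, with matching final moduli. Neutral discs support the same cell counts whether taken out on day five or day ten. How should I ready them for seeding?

Ester hydrolysis might have softened one set more, but the final moduli match. What gives me pause is comparing charge on cast materials, which can carry leftovers from curing. If one composition compensates for those, it gains an unearned advantage. On briefly rinsed gels of this type, neutral discs can fare badly, probably from leachables, so that charge appears necessary.

For that to mislead me, though, there must still be something inhibitory that washing would remove. These discs have effectively been dialyzed in the rig, and neutral counts have already plateaued, which is how I would choose a dialysis time anyway.

Ordinary preparation will do. I'll disinfect for an hour in 70% ethanol, wash three times in sterile PBS, and equilibrate in medium for an hour at 37°C. Then I'll seed beside plastic controls and measure area and circularity on days 3 and 7.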